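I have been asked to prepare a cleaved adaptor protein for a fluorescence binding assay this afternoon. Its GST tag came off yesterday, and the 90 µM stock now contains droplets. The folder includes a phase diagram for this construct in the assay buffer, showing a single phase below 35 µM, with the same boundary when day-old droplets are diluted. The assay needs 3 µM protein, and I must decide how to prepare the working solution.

Ordinarily I would dilute and spin, which loses protein if condensates persist at the final concentration. That is the danger with proteins such as Edc3, which condense below 1 µM, resist salt and need early arginine. Here, though, 3 µM is more than tenfold below the boundary, and even day-old droplets dissolve on dilution. Arginine would add nothing useful. I will mix the stock so that I sample it evenly, dilute thirtyfold into assay buffer, let it clear, spin, and check the concentration before setting up the assay.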